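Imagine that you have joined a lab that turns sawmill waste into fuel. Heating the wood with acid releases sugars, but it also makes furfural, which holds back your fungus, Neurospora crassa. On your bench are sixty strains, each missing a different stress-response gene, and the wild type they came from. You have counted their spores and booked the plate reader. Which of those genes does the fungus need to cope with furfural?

You will be tempted to let the reader decide overnight. Yet a mutant can give you a perfectly ordinary curve and be visibly impaired on furfural agar. We don't know why, although early turbidity may say more about spores waking up than about hyphae pushing onward. So all sixty go into wells, and all sixty go onto agar.

Begin with wild type at 0, 15, 30 and 60 millimolar, calibrating each format on its own. Carry forward a moderate dose and a harsh one, since a difference may surface at just one. Stick to a single carbon source, because food changes tolerance.

Now spot equal inocula, with and without furfural, three independent times, always including wild type. Mark the radius over several days. Be patient, because at the top dose even healthy spores can take the better part of two days to get going. Write down that delay, then fit the extension rate.

Divide the mutant's treated rate by its untreated rate. Do likewise for wild type, and divide the first answer by the second. Below one, furfural hurts your mutant disproportionately.

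Alongside this, read your wells every fifteen minutes for about twenty hours, subtracting matched blanks and the initial reading. Extract two numbers. Lag delay is the extra time furfural adds before growth is detectable. Inhibition is one minus the ratio of treated to untreated final absorbance. Area under the curve would blur them together.

Which strains stay? Any that repeatedly do worse than the spread of your wild-type replicates, on any measure, in either format. Restore the gene and look for rescue in that same format. Count germinated spores at four and six hours, try constitutive expression, and retest on your wood substrate.

We have only sparse evidence on how much either format misses, so when you change fungus or inhibitor, compare them again.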